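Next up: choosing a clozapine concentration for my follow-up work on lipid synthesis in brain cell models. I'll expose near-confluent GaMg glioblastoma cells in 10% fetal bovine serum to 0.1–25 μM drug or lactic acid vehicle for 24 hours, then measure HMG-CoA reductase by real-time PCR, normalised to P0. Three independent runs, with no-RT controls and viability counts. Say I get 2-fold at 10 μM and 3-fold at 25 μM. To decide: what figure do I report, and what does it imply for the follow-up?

Your concentrations are nominal, so consider first how much drug the cells see. Roughly a million cells occupy 2 μL in 2 mL of medium, so even 100-fold accumulation would remove only about 10%. Clozapine is about 95% bound in human plasma, but in 10% bovine serum roughly a third or more should remain free. Moving to serum-free medium might therefore raise exposure up to threefold, which calls for a short titration but does not undermine your measurement.

The gap from clinical exposure is larger. Therapeutic plasma levels of roughly 1–2 μM correspond to about 0.05–0.1 μM free drug, against several micromolar in your 10 μM wells. Higher total brain levels largely reflect bound and trapped drug, so they do not close that gap.

The response could be peculiar to a tumour line, but that is unlikely. Clozapine is a cationic amphiphile that can disturb cholesterol trafficking and activate SREBP, machinery that normal glia share. The size of the response will probably vary with cell type and lipoprotein supply.

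Report a 2-fold increase in HMG-CoA reductase mRNA at 10 μM and 3-fold at 25 μM, specifying nominal concentrations, 10% serum and 24 hours. Do not quote an EC50, because you have not shown a plateau. Provided viability holds, use 10 μM for mechanistic follow-up, bracketed by 3 and 25 μM in each new model. Include 0.1–1 μM if you want to address therapeutic exposure, and measure lipid synthesis directly, since it need not track the mRNA.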